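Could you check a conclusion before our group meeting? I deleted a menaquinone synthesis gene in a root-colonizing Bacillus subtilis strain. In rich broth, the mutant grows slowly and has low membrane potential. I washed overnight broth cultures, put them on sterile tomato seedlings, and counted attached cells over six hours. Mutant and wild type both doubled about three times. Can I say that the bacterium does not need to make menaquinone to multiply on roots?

That claim could credit the root with growth supported by menaquinone the cells brought along. Washing leaves membrane pools intact, and quinones are reused. A starting content Q supports about log2(Q/Qmin) doublings, where Qmin is the minimum needed on roots, so an eightfold excess covers your whole assay. Sickness in broth does not prove depletion, because demand there may be higher.

Above all, change the preculture.

1. Check that the mutant needs menaquinone in defined medium, then titrate to a dose that limits yield but preserves viability.
2. Grow both strains in that medium with limiting and with ample menaquinone.
3. Inoculate roots with each culture, with and without menaquinone added back at a separately titrated dose.
4. Score attachment separately, calculate log2(final count/count after attachment), and sample longer to catch a plateau.

If only the depleted mutant fails and add-back rescues it, carryover probably hid a requirement. If it matches wild type over many generations, the step is dispensable. Meanwhile, report only that broth-grown cells showed no defect within six hours.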